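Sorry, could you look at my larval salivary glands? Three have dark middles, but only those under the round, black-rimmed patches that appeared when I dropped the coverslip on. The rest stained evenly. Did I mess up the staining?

No, your staining is very likely fine. Round, black-rimmed patches that appear as the coverslip goes on are almost certainly air bubbles. They bend light away from the objective, so tissue beneath them can look dark. I'm going by your description, but the even staining everywhere else fits that well.

To check, focus up and down through one patch. A bubble has a smooth rim that changes thickness with focus and doesn't follow the gland's anatomy. If you already have enough clear glands, just skip those three and carry on. If you need them, the fix depends on the mount:

- If the mountant is still liquid, add a small drop at the coverslip edge and ease that edge up with fine forceps so the air escapes. Avoid pressing or sliding, which can crush or tear whole glands.
- If it has set, soak the coverslip off in PBS for a water-based medium, or xylene for a resin such as DPX, and remount.

The dark middles should disappear along with the bubbles. Any that remain probably dried a little under the air, so leave those glands out of intensity comparisons.

Next time, cover the glands with about 20 to 30 µL of mountant for a 22 mm square coverslip, and stop pipetting before you expel any air. Rest one edge of the coverslip on the slide and lower it slowly with a needle, so the liquid pushes the air out ahead of it.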